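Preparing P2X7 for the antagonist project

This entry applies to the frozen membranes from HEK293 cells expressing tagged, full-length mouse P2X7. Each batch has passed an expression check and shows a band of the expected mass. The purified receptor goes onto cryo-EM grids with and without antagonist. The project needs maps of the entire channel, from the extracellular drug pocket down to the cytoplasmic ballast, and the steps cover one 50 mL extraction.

Check the species of the receptor before weighing detergent. Human P2X7 needs about 17 mM cholesteryl hemisuccinate (CHS) during extraction, because its cytoplasmic domains reconstruct weakly or disappear when sterol is scarce. This construct encodes the mouse receptor, which does not need that increase even when expressed in human cells. Use the standard rodent recipe.

1. Homogenize the membranes in 50 mM Tris at pH 8.0, 150 mM NaCl and 15% glycerol. An even suspension gives the detergent access to all the material.

2. Prepare a stock containing 1.02 g dodecyl maltoside (DDM) and 243 mg CHS Tris salt. Sonicate until it is clear, since undissolved solid will not deliver the intended concentration.

3. Combine the stock and membranes in a final volume of 50 mL. This gives 40 mM DDM and 8 mM CHS, which is enough sterol for complete mouse maps.

4. Mix for 90 minutes, then centrifuge at 186,000 × g for one hour, keeping both steps at 4 °C. These conventional settings allow extraction and remove insoluble material.

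5. Carry out affinity purification in Tris-buffered saline containing 5% glycerol, 1 mM DDM and 0.2 mM CHS. Less detergent is needed now that the membranes have dissolved.

6. Run size exclusion in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM. This separates trimers from aggregates and removes glycerol, which would reduce image contrast.

7. Run the peak fractions on a gel before freezing grids. The ballast is formed by the C terminus, so the chain must be intact.

8. Classify an early dataset in 3D and record the proportion of particles with cytoplasmic density. This confirms that the batch is suitable before a long collection.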